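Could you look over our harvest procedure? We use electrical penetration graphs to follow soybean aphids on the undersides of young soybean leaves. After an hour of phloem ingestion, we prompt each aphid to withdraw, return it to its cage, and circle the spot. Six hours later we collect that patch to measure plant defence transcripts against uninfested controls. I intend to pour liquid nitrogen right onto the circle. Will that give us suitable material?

Yes, pour it straight on. The direction of the stream matters when an aphid is still feeding and its stylets must remain in the leaf to mark a cell. A direct hit then tends to sweep away the insect and extract the stylets, so one pours on the far side of the blade. Your aphids will have been back in their cage for six hours, and your marker is a drawn circle. Nothing on the leaf needs shielding.

Your plan should concentrate on preserving RNA.

1. Label and chill the tubes, forceps and cutting tool beforehand.
2. Leave the leaf undisturbed until harvest, since handling and wounding can induce defence transcripts.
3. Flood the circled area from whichever side is easiest to reach, with eye protection and good ventilation.
4. Collect the same area of frozen tissue each time, and store it at −80 °C.
5. Grind it frozen and add lysis buffer before it can thaw.

Mount, circle and freeze the control leaves identically, at the same time of day, so that handling differences are not mistaken for a response to feeding.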